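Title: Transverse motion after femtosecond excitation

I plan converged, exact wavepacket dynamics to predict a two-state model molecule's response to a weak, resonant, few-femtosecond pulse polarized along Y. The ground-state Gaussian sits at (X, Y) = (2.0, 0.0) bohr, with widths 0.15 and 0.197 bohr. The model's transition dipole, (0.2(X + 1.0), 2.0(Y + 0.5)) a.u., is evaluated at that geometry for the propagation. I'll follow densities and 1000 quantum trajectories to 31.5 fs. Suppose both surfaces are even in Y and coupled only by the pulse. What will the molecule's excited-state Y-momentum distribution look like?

A weak, short pulse creates an excited packet that is approximately the ground-state wavefunction multiplied by the transition dipole along the polarization. Freezing that dipole makes the packet even in Y. An even surface preserves this parity, so your calculation will give a Y-momentum distribution that is symmetric about zero at all times.

Whether the molecule does the same depends on how much the dipole varies across the packet. Here it is 1 + 2Y, which runs from about 0.6 to 1.4 a.u. within one stated width of the centre. That is a large variation, and it breaks the symmetry. The term 2Y adds an odd component with roughly 30–40% of the even amplitude, depending on how the width is defined. In the sudden limit, the excited packet therefore starts roughly 0.1 bohr towards positive Y.

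In that limit the packet is initially real, so its momentum distribution starts out symmetric, though somewhat broadened. As transverse forces act, the even and odd components interfere and skew it. A confining surface will make the mean Y-momentum oscillate, while a ridge at Y = 0 will send more population down the positive-Y side.

The molecule's distribution will therefore generally be asymmetric, and the frozen dipole will miss this however well the propagation converges. Keep the full position-dependent dipole in the coupling to obtain the size and sign of the asymmetry at 31.5 fs.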